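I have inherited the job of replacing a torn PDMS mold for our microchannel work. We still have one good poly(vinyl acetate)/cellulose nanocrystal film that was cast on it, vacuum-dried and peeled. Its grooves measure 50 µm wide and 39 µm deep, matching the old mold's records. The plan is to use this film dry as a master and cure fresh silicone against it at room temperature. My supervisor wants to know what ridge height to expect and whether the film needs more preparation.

The usual approach is to trust the profile of the peeled film, and its flaw is that the profile may not survive later processing. When this composite is soaked and thermally bonded, a plain casting keeps only about a quarter to a half of its depth. Films headed for that treatment should first be pressed on their molds at 90 °C for an hour.

Does that apply to mine? This film will stay dry, the silicone will cure at room temperature, and no cover will be bonded to it. Nothing in the job softens the walls. I can trust the profile and expect ridges close to 39 µm high. Ordinary casting gives the most faithful copy, which is just what I want in a master, while pressing would probably cost me some depth.

I will go ahead with standard replication.

1. I will scan several grooves and record their positions, so that I can compare the same places on the replica.
2. I will remove dust with dry nitrogen and fix the film flat in a dish, grooves upward, sealing its edges so silicone cannot creep underneath.
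3. I will cure a drop of silicone on an unpatterned corner to confirm that it sets and releases cleanly.
4. I will mix the PDMS at the supplier's ratio, degas it, pour it over the film, and remove any bubbles trapped in the grooves.
5. I will leave it level at room temperature for the full specified cure time, typically about two days, and then peel slowly along the grooves.
6. I will measure the new ridges optically and compare them with my scans. If any are low, I will look for trapped air, incomplete cure or tearing.

I can tell my supervisor that the film needs only dusting and mounting. Afterward I will store it with desiccant in case we need another copy.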